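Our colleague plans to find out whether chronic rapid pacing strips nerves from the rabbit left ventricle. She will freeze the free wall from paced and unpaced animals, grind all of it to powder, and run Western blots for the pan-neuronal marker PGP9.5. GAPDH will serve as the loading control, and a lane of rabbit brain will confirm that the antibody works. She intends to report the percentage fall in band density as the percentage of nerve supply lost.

The plan needs one change before any heart is collected: some of each ventricle must be kept for sections. PGP9.5 is the enzyme UCHL1, and cardiomyocytes make about three quarters of it in healthy mouse myocardium. The proportion in rabbits could be different, but she needs to know the source before calling her band neuronal. If nerves supplied a quarter of it, losing half of them would lower it by only an eighth, and a modest rise in muscle expression would erase that. GAPDH and the brain lane cannot show which cells made the protein.

I would revise the work as follows.

1. Fix a block from the same part of the free wall in every animal before grinding the remainder.
2. Co-stain a few sections from both paced and unpaced hearts for PGP9.5 and troponin T. Include an isotype control and hold the exposures constant.
3. Look for PGP9.5 within troponin-positive cells. Anything above background means that muscle contributes to the band. Dark myocytes do not settle the matter, since a signal too weak to see can add up over so much tissue.
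4. Try measuring the nerves directly. Add tyrosine hydroxylase for sympathetic fibers or vesicular acetylcholine transporter for cholinergic ones. In matched regions, divide the fiber area outside myocytes by the myocardial area. Avoid whole-field brightness, which mixes muscle and nerve together again.
5. Should a block be lost, a tyrosine hydroxylase blot of that heart's powder and the others, normalized to total protein, is worth attempting. Describe its result as sympathetic marker abundance.

She can still run the PGP9.5 blot, labeled as total myocardial UCHL1 unless she shows that it follows fiber density in these rabbits. I recommend going ahead with fiber area as the test of whether pacing removes nerves.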